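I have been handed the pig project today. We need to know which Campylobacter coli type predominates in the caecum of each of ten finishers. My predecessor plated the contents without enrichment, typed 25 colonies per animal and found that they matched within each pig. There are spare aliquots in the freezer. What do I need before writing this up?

Those matches only describe pickable colonies. In chickens, picks can all belong to a minority type while abundant types grow unpicked on the same plate. That is unconfirmed for my pigs, but I cannot yet claim dominance or cap other types, even among culturable cells. Extra picks would share any bias.

I'll extract DNA from the aliquots and deeply sequence porA amplicons to estimate abundance. Freezing harms viability, so I'll check culturability with fresh samples, sequencing each alongside everything scraped from its plate and comparing both with new picks.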